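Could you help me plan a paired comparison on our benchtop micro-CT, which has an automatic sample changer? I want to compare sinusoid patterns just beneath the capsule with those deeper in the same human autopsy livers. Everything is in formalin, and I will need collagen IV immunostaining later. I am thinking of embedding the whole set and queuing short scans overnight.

Quick paraffin scans are the usual choice, but unoptimized ones miss sinusoids. Hold most of your tissue in fixative. Well-tuned wax imaging can resolve even nuclei, with uneven results across labs, so check one narrow core against histology after a long scan with drift correction and phase retrieval.

Your alternative is freeze-drying the fixed pieces unstained. Assessed by eye, this reveals sinusoids, and collagen IV staining still works. Sparse data suggest you'll keep about 30% of the volume, so measure yours. Embed the rest if the core shows sinusoids, and otherwise freeze-dry one pair first.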